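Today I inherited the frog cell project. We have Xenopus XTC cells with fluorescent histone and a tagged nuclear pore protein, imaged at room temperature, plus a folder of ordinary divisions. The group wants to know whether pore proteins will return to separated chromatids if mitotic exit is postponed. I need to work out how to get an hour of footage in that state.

MG132 could provide the hold, provided inhibition arrives after enough securin has gone and before cyclin B runs out. My instinct is to add it when I see sisters split, but that assumes almost instant action. The assumption holds for human U2OS and RPE1 cells, where dosing at onset or 1–2 minutes earlier works. Drosophila S2 cells treated that way simply exit. They have to be dosed as a group, keeping those that split some 30–60 minutes later. Even that range is tentative, and slow uptake is an untested explanation, so I cannot deduce the frog timing. I have to measure it.

First I will mark many metaphase cells in plain medium, without picking the most advanced, and take a baseline round. Then I will add MG132 to 20 µM, note the clock time and leave it there. I will image each position about every five minutes for two hours or longer, with an untreated dish at the same temperature for comparison.

Each cell that separates gets a lead time, equal to onset time minus addition time. I will plot fate against it, looking for arrests between the early normal exits and the point where anaphases cease. If the window sits near zero, I can dose cell by cell. If it lies later, I will keep dosing cohorts and selecting afterwards, filming the selected cells faster as needed. Changing dose or temperature means another pilot.

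I will count a cell as held if its chromatids stay separated and condensed long after controls exit. Since pore recruitment is my readout, I need an independent check. Adding 10 µM RO-3306 after 30–60 minutes of arrest should inhibit Cdk1 and prompt rapid exit.

Finally, I must review entire movies, because held cells can come to resemble metaphases. I will describe the state as anaphase-like and compare recruitment with untreated divisions.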